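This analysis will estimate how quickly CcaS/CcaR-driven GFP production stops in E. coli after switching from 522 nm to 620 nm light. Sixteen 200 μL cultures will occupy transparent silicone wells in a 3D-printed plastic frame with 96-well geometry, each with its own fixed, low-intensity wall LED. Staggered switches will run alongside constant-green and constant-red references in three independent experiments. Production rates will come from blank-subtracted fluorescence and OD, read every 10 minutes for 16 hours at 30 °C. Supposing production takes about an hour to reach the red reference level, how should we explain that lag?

Each trace will be aligned to its own switch time and compared with the references at the same culture age. Because the wells are transparent, we should consider whether green light from neighbours could prolong production. Any stray light would be a fraction of an already dim source, competing with the well's own red LED. A steady leak would mainly shift the final production level, and would not slow the photoreceptor's approach to its new balance. To create an hour's delay, leakage would have to keep cultures active until their neighbours switched. Lags would then follow the neighbours' schedules, and the red references would be similarly affected. A consistent lag across staggered switches does not fit that pattern.

The cells themselves supply a delay of the right size. Once red light converts CcaS to its inactive state, phosphorylated CcaR must be cleared, existing transcripts must decay over several minutes, and GFP already translated must mature, which takes roughly ten minutes to an hour depending on the variant. Persistence of mature GFP is not the cause, since we are measuring production rate. Ten-minute sampling and any smoothing will limit precision to roughly 10–20 minutes.

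We will therefore report the hour as the shut-off time of the whole pathway and reporter, reflecting signal decay, mRNA turnover and GFP maturation, with transcription itself stopping sooner.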